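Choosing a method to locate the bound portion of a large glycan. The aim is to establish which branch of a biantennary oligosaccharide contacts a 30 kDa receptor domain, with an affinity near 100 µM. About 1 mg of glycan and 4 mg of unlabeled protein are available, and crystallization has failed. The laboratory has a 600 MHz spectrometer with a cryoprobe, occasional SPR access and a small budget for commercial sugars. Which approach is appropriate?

I would use STD NMR, supported by commercial fragments representing each branch. An affinity near 100 µM suits it well, the protein needs no labeling, and the glycan is recoverable. The main obstacle is overlap between the branches.

- Assign the free glycan first using TOCSY, NOESY and natural-abundance HSQC. Assuming about 2 kDa, 1 mg gives roughly 2.5 mM in 200 µL in a 3 mm tube. Look for resolved reporters, especially the anomeric and H2 signals of the branching mannoses if it is an N-glycan.
- Prepare 1 mM glycan with 20 to 30 µM protein in deuterated phosphate buffer. Each 200 µL sample takes about 0.4 mg of glycan and under 0.2 mg of protein.
- Saturate near −0.5 ppm, with the reference at 40 ppm and a spin lock of about 30 ms to suppress protein signals. Run a glycan-only control, since direct saturation can mimic binding.
- Overlay off-resonance spectra with and without protein, spin lock off, before settling on reporters. Even with excess glycan, exchange can broaden a contacting residue until its STD vanishes. If particular signals broaden severely only with protein, count them as probable contacts alongside those with clear STD, and skip the percentage map. A competitor should sharpen them again.
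- Collect 0.5, 1, 2, 3 and 4 s saturation times and compare initial slopes, which reduces relaxation bias. If neither branch broadens selectively, consistently stronger responses along one identify the contact.

Start around 298 K, adjusting the temperature if water obscures the anomeric signals. Cooling often strengthens STD, but also encourages spin diffusion within a large glycan, so trust the shortest times most.

If key signals overlap, try STD-TOCSY, allowing overnight or longer. If the branches have different termini, compare the matching fragments by STD competition or in one SPR session, covering roughly 10 µM to 2 mM. Identical termini make small fragments uninformative about branch preference, so spend the budget on the two single-arm isomers instead. Bear in mind that both branches may bind in alternation.

Should NMR remain ambiguous, trim one arm with a selective exoglycosidase, confirm the product, and measure the affinity change by SPR. Keep the samples free of glycerol and Tris, which obscure the sugar region, and include calcium in a nonphosphate buffer if the receptor is a C-type lectin.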